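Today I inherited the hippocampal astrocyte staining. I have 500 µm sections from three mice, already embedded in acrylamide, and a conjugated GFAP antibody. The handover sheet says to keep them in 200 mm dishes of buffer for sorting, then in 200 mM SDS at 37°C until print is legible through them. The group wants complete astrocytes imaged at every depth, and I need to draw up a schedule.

Legible print won't tell me whether GFAP still binds antibody. Labeling tends to peak after one or two days in this bath and gets shallower by the third, probably from epitope damage. I'll pencil in 48 hours, but experience elsewhere is mixed, so I'll try all three durations on each mouse. After a 20-hour stain, I'll collect matched stacks and plot mean intensity inside the GFAP mask minus mean intensity outside against depth. I'll keep whichever duration holds half its peak signal deepest without losing brightness.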